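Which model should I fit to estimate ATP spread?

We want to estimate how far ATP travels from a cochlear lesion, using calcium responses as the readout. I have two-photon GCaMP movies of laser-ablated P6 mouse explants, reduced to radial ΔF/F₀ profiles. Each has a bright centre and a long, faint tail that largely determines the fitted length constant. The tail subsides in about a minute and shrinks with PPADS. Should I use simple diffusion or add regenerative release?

Validate the tail before choosing. Lesioned cochlea can brighten without GCaMP, with that same duration and PPADS sensitivity, which could stretch your length constant and falsely favour regenerative release.

Make identical lesions in several indicator-negative littermates, keeping age, turn, depth, power and gain unchanged. This signal is sporadic and its amplitude is not well established. Overlay both genotypes' radial profiles as ΔF = F − F₀, because dim baselines inflate ratios. Fit only responses that follow expressing cells and stand clearly above the negative profiles. If the tails overlap, yours cannot support a calcium-based estimate.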